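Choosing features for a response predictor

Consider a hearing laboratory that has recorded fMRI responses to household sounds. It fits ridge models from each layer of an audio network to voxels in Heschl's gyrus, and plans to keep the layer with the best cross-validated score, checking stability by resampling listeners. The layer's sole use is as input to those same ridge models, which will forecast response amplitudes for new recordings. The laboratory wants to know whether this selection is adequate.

The selection is adequate. A stable winner can mislead when it is presented as the layer that corresponds to a region, because regression and representational similarity analysis can each reliably favor different layers. Such a claim needs both metrics. Here, however, the layer only feeds a ridge predictor, so ridge accuracy is exactly the quantity of interest, and another metric's preference would not alter the decision. Choose the layer by cross-validation, resample listeners as planned, and report the final model's accuracy on sounds that played no part in fitting or selection.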